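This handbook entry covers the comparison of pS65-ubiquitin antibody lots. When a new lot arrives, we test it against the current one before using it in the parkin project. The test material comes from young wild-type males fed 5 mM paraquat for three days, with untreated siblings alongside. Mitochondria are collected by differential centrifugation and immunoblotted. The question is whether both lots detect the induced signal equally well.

Fractionation misleads in untreated parkin nulls, whose chronically damaged, swollen mitochondria probably separate abnormally, and those animals need whole-body detergent lysis. The flies here are paraquat-fed wild types. Their induced signal is recovered in mitochondrial fractions, so follow the normal procedure.

1. Homogenise both groups in cold, detergent-free isolation buffer with protease and phosphatase inhibitors. This keeps the organelles intact and protects the modification.
2. Centrifuge at 800–1,000 × g and retain the supernatant, which removes cuticle, nuclei and unbroken tissue.
3. Collect the mitochondria at 10,000 × g to concentrate the target.
4. Dissolve the pellets, measure protein and load duplicate sets of equal lanes, so that both lots see identical material. Include a USP2-digested aliquot in each set to reveal bands unrelated to ubiquitin conjugates.
5. Probe one set with each lot at the same dilution and image them together, because unequal exposure would mimic a change in sensitivity.
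6. Correct for loading with a total-protein stain. Accept the new lot if it gives comparable paraquat-induced, USP2-sensitive signal without extra background.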